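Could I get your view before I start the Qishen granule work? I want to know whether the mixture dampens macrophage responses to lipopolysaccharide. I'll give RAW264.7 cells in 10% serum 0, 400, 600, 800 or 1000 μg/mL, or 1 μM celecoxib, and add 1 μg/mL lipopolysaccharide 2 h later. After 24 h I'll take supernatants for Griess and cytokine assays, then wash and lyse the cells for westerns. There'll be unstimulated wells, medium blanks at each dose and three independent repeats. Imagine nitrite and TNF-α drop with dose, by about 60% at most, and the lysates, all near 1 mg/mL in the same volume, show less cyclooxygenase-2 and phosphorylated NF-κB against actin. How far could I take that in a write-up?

If this conclusion turned out to be wrong, my first suspect would be cell loss. Up to 1 mg/mL of a herbal mixture is a lot, fewer macrophages would release less of everything, and medium blanks would not show it. But explaining a 60% fall that way requires losing something like half the cells or more. Dead RAW264.7 cells mostly detach or leak and are removed by washing, so the lysates would contain much less protein. Yours are all near 1 mg/mL in the same volume. Provided that is the yield before any adjustment, substantial killing is unlikely. Lower cyclooxygenase-2 and phosphorylated NF-κB against actin also point to a change within the remaining cells. A viability assay would be useful support against milder stress, but I would not expect it to overturn this.

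Next I wonder about the assays. Your blanks handle the extract's colour, though they would miss suppression of the Griess reaction, which a nitrite spike would reveal. That could affect the size of the nitrite drop, but it could hardly explain the TNF-α and washed-cell westerns too.

Finally, the mixture remains present when lipopolysaccharide arrives, so it could bind the stimulus or hinder its recognition. It would have to neutralise most of a near-saturating 1 μg/mL dose, which makes simple sequestration less likely, but these measurements cannot locate where it acts.

I would write that Qishen granule dose-dependently dampens lipopolysaccharide responses in RAW264.7 cells, reducing nitrite and TNF-α by up to about 60%, with lower cyclooxygenase-2 and phosphorylated NF-κB and no evident loss of adherent cell protein. Include the protein yields. I would describe this as consistent with reduced NF-κB signalling, ideally with total NF-κB blotted alongside, and stop short of claiming a direct target or efficacy in animals or patients.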